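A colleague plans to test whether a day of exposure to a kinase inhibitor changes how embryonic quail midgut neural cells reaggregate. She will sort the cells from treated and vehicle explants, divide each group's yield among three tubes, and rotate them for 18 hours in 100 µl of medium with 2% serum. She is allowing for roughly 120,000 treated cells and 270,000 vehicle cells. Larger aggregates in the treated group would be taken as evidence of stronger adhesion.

The loading needs to change before this goes ahead. Treated tubes would begin at 0.4 million cells/ml and vehicle tubes at 0.9 million. These cells give about the same diameter anywhere from 0.17 to 0.5 million, but form smaller and far more abundant aggregates at 0.67–1.0 million. She could therefore get her predicted result with no change in adhesion. The following procedure avoids that.

1. Count viable cells in both suspensions after sorting.

2. Adjust each to 0.3 million cells/ml in the same medium. The final volume in millilitres is the cell count divided by 300,000, so her anticipated yields need 0.4 ml and 0.9 ml. Small counting errors matter little at this density.

3. Dispense 100 µl per tube, using surplus cells for additional tubes.

4. Use identical sorting gates and compare the NCAM profiles. NCAM-high fractions make larger aggregates than NCAM-low ones, so she should match composition if she wants to compare like cells.

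5. Rotate all tubes at one speed for 18 hours. Aggregates enlarge with time, and are slightly bigger at 150 rpm than at 75 rpm or below.

6. Image each whole sample, count and measure the compact aggregates, and compare tube averages across independent preparations.

If she needs to work at 0.9 million cells/ml, she should first divide one preparation into three tubes at that density and three at 0.3 million. After 18 hours, she should stain for live and dead cells, count and size compact aggregates, and record loose clusters and free cells separately. Agreement in size, viability and unincorporated fraction permits either density. Reduced size alone means diluting or accepting smaller aggregates in both groups. Proportionally more dead or unincorporated cells means diluting.

That check would not identify the cause, which might be competition among clusters or spent medium. The revision holds for both, so she should proceed with 30,000 cells in every tube.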